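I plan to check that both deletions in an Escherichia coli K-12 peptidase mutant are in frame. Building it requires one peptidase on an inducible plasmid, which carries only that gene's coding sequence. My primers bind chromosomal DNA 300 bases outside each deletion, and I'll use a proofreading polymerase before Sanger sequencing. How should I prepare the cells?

Polymerase errors are no real concern with a proofreading enzyme. Your strain does still carry the support used to build it, and such leftovers can mislead whenever a readout depends on the cell's physiology. Leaked peptidase could soften a phenotype, which is why a functional assay would call for attempted curing and genome checks first.

You are reading chromosomal junctions, however. The plasmid may well leak or slow growth, but neither changes a reading frame, and its insert lacks your primer sites.

Grow a single colony overnight in the strain's usual selective medium, with the plasmid in place. Extract DNA, amplify both junctions, and sequence each from both ends. Then check that each net deletion is a multiple of three bases.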